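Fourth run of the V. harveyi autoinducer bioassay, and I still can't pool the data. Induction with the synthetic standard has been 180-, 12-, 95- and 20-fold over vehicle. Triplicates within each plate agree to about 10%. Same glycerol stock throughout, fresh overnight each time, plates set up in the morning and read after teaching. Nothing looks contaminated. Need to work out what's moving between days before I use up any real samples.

My best bet is read time, since "after teaching" isn't a fixed interval. Assuming I'm using BB170 or BB886, the reporter makes its own autoinducer. After dilution, the vehicle wells dim for several hours, then climb steeply as that signal accumulates. Reading an hour or two late could collapse the fold induction while leaving the triplicates tight.

First I'll compare raw counts and incubation times from the four runs, checking that the reader settings matched.

- If the vehicle was high on the 12- and 20-fold days, I probably missed the trough and need to read earlier.
- If the vehicle varied despite similar timing, the inoculum or temperature probably shifted the trough. I'll standardise overnight age, starting density and incubator.
- If the vehicle was steady but the standard fell, I'll suspect the standard and compare a fresh stock with the old one, then freeze single-use aliquots.

The next run gets controls only. I'll grow the overnight for 16 hours at 30 °C, record its OD and dilute about 1:5,000 into one batch of AB medium, matching that starting density thereafter. Each well gets 90 µl of cells and 10 µl of vehicle or a standard dilution, with water in the edge wells and the vehicle away from bright wells. The reader can take light and OD every 15 to 30 minutes for eight hours at 30 °C with shaking while I teach. If it isn't free, I'll read hourly on a nonteaching day.

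I'll take the result at the vehicle minimum, probably around three to five hours, and use that rule every time. If three separate days agree within about twofold, I can start the real samples, with a standard curve and an aliquot of one reference supernatant on every plate. I'll pool concentration equivalents, which should travel between days better than fold induction. If the window stays awkward, I'll switch to a reporter that can't make the signal, such as MM32 for AI-2.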